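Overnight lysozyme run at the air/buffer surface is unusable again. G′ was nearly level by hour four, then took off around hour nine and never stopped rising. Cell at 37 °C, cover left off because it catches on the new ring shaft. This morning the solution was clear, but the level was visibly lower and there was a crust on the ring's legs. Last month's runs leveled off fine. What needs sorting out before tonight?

Stop the evaporation. The falling level shifts the meniscus, and dried protein on the legs adds torque, which explains the late rise.

- Raise the cover on a spacer or make a split lid from plastic sheet, checking that the shaft turns freely.
- Put wet tissue inside, clear of the sample, and insulate the lid to prevent drips.
- Soak the crust off in detergent, rinse thoroughly, and confirm a clean buffer baseline with the lid fitted.
- Use fresh, prewarmed solution and reset the ring height.

Test the lid this afternoon by weighing a small dish of buffer before and after two hours inside. If it still loses much water, stop tonight's run at five hours. The first four hours of last night's data may be usable if they match last month's.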